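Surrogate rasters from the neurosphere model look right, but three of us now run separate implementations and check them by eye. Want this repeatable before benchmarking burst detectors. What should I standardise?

Standardise on one versioned simulator with an automated acceptance test, keeping the other two as cross-checks.

- Share one configuration covering parameters, units, time step, noise distribution, update order and burn-in.
- Pin the environment, and save the seed and commit with every raster in one spike time format.
- Define true burst onsets, offsets and merging from the model's hidden state where possible, so the labels favour no detector.
- Compare firing rate, burst duration, intervals and Fano factor over about 20 seeds, with tolerances set from real recordings.
- Fix the scoring rules, and use separate seeds for tuning and testing.

Before merging, feed all three implementations identical inputs with noise off, which exposes discrepancies quickly. Include weakly bursting and burst-free cases in the benchmark, since obvious bursts rarely separate detectors.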